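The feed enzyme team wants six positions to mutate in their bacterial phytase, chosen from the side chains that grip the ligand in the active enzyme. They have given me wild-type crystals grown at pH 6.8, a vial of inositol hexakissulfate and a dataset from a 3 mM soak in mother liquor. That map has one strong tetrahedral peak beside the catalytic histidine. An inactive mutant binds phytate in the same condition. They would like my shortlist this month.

I cannot rank contacts from this map. A single tetrahedron is probably free phosphate or sulfate, so I could be choosing residues from a pocket with no inhibitor in it. Phytate binding at pH 6.8 is little reassurance, because a sulfated stand-in can lose some two orders of magnitude in potency over 2.5 pH units.

First I need IC50 values from pH 6.8 to well below the activity optimum, at constant substrate. With Km at each pH, competitive inhibition gives Ki = IC50/(1 + [S]/Km).

Then I will repeat the soak wherever inhibition is strongest and diffraction survives. If that is pH 3.0, I will try 20 minutes in fresh 0.6 M glycine with precipitant and about 9 mM inhibitor, aiming near its solubility limit. The cryoprotectant must preserve that pH, buffer and ligand level. There is little precedent to go on, so my assays must confirm that pH matters here.

Once an omit map shows the whole ring, oriented by its axial sulfate, I can pick the six positions.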